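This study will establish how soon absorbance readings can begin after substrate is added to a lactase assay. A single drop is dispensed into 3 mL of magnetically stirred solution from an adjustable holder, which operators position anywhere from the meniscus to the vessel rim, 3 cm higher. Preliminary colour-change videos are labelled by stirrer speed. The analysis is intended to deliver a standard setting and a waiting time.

The holder allows up to 3 cm of unrecorded fall. Such a distance can speed mixing roughly five- to eightfold, compared with three- to fivefold for doubled rpm, so grouping by speed alone could mislead. We will film three clamped heights at three speeds, with four replicates each, and time the 95% approach to uniform colour. Height effects will be judged against scatter separately at each speed, because weak stirring can abolish them. As those ratios are unverified here, the waiting time will come from the chosen pair's own measurements.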